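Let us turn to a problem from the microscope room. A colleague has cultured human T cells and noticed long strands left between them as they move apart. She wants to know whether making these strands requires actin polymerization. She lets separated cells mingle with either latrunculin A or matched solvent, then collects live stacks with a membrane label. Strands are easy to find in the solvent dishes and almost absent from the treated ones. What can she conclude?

She can draw the straightforward conclusion that strand formation depends on actin polymerization under her conditions.

You may remember that we have to be careful with this drug family in Dictyostelium. Those amoebae still make nanotubes in latrunculin A and make far more in latrunculin B, possibly by relying on microtubules. To clear their tubes, we turn to 50 µM cytochalasin D. But look at what is in her dish. These are human cells, where latrunculins commonly suppress nanotubes, and she has looked at the membranes themselves in living cultures. She has no reason to replace her inhibitor.

So how does she put a number on it? She counts thin connections that run at least partly above the surface, divides by the number of cells, and multiplies by one hundred. She also works out the percentage of cells with a connection. She compares treated and solvent values across independent cultures, checking that cell density and viability are similar. Whether actin builds the strands directly or drives the movement that pulls them out is a question for her next experiment.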